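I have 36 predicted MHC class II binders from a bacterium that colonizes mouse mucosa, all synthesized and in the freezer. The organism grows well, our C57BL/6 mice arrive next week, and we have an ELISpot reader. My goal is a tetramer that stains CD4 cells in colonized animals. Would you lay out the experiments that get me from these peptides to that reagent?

The decisive choice is to put peptides in the mice and whole killed bacteria in the recall wells. Priming with bacteria and recalling with peptides can miss good epitopes, probably because each receives a small share of the response. One responder in 100,000 cells gives just five spots per well. Peptide priming raises that frequency before you test natural processing.

1. Favor abundant surface or secreted proteins. Demote cleaved signal peptides and candidates with a strong second binding register, which makes a tetramer ambiguous.

2. Prime groups subcutaneously with pools of nine, using 100 µg of each peptide and 25 µg LPS in incomplete Freund's adjuvant. Give controls adjuvant alone.

3. Twelve days later, purify CD4 cells from draining nodes and spleen. Combine 500,000 with 300,000 irradiated naive splenocytes in each well.

4. Set up separate wells for three-peptide subpools (25 µg/mL per peptide), killed bacteria, no antigen, irrelevant peptide and ConA. Titrate bacteria around 10⁸ for the best separation from controls. Develop for IFN-γ at about 46 hours, since IL-17A alone can miss epitopes.

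5. Subtract no-antigen counts. Require both peptide and bacterial recall to exceed the matching responses in control mice. Never rank by peptide recall alone, which shows only immunogenicity.

6. Immunize fresh mice with promising subpools, then single peptides as needed, because bacterial recall cannot identify the responsible pool member.

7. Order tetramers for two passing candidates if you can, as either may fail.

8. Colonize mice by your intended route and magnetically enrich tetramer binders from draining nodes. Require more CD44-high CD4 binders than in sham animals and minimal CD8 staining. Only this step shows that colonization primes these cells.

The evidence is limited to one species in C57BL/6 mice, and bacterial priming may still find dominant epitopes. Add a bacteria-primed group if you want to measure the sensitivity difference yourself.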